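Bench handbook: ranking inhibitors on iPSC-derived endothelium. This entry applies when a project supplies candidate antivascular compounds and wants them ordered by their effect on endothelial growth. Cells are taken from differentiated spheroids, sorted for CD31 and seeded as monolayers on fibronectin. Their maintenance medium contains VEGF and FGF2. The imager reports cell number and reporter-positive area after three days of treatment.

1. Run all compounds in the usual supplemented medium, because purified endothelial monolayers generally rely on added factors. A parallel unsupplemented screen matters for mixed 3D spheroid cultures, which build networks either way, by different routes with different drug sensitivities. These cells are sorted and grown flat, so withdrawal would mainly weaken the controls.
2. Include a dilution series and matched vehicle wells on every plate, so solvent and plate effects are accounted for.
3. Divide treated counts by vehicle counts, fit dose-response curves and rank by IC50. Repeat with independent batches to confirm the order.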